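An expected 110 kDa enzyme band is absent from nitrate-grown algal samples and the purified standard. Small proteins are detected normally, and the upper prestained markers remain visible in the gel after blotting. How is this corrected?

Improve the transfer of large proteins. The retained upper markers and missing standard indicate that the enzyme is staying in the gel. Make these changes together:

- Use a longer wet transfer, either 30 V overnight at 4 °C or 100 V for 90 minutes with cooling.
- Use 25 mM Tris and 192 mM glycine with methanol reduced to 10% and SDS added to 0.05%, which helps large proteins leave the gel.
- Run a 7.5 to 8% gel, no more than 1 mm thick, and blot onto methanol-activated 0.45 µm PVDF.

If only semi-dry equipment is available, use its high molecular weight programme or extend the run within the manufacturer's limits.

Test the conditions with the ladder and purified standard before using more sample. Stain the membrane with Ponceau and the gel with Coomassie. The upper markers should now be mostly on the membrane, although faint traces in the gel are normal. If they remain strong, make fresh buffer and replace flattened sponges. A second membrane behind the first will catch small proteins that pass through during the longer run.

If the 110 kDa region transfers well but the standard is still undetected, dot it directly onto membrane and probe it. A blank dot points to an additional antibody problem, so try a fresh primary and confirm that the secondary matches.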